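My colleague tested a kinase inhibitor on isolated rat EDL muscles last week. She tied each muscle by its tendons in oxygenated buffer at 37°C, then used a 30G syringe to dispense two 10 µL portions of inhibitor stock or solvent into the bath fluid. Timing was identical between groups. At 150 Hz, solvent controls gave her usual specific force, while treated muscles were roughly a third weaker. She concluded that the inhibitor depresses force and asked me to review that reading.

Her conclusion is reasonable. A loss of this size can come from the needle alone when it is passed lengthwise twice through a small isolated muscle shortly before testing. Such experiments need a needle-only group to measure the puncture cost. Here, however, the syringe emptied into the bath, so no fibers were pierced. Her solvent controls also reached normal force on the same schedule. She should go ahead with the ordinary comparison of inhibitor against solvent, and report the difference in specific force with its confidence interval.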